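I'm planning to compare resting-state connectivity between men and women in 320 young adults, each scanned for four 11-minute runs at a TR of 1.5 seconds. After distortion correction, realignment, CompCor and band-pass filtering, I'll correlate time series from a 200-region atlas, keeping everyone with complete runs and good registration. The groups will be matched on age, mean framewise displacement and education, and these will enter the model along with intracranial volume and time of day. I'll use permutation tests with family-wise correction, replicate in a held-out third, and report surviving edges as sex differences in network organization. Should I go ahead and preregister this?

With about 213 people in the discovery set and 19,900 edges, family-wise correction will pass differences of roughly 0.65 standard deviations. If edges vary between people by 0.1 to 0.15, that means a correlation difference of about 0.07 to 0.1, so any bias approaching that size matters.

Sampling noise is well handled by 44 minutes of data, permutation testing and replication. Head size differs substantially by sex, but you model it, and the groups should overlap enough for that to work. Does matching on mean displacement make the groups alike in how they move? Constant jitter, slow swells of restlessness and a few large jerks can all give the same average, yet they need not disturb correlations equally, especially after filtering. If men and women differ in these patterns, any resulting bias would appear in your held-out third too. I can't say whether it would approach your detection threshold, or which way it would run, but your realignment output lets you check.

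Preregister with a fuller motion model. From each displacement trace, compute the mean, median, spread, skewness, maximum, balance of fast and slow power, and a measure of persistence. Average these over the four runs, standardize them, compare the sexes, and enter their leading principal components as covariates. Then test by permutation whether the features still predict residual connectivity, adding components until they don't. Report the sex effect under both motion models, describing surviving edges as robust to measured motion, with physiological explanations such as breathing still open.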